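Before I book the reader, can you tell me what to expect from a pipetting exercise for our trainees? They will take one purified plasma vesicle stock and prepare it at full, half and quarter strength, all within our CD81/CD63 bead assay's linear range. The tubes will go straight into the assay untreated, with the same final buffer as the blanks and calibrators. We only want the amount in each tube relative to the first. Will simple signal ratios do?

Yes, expect blank-corrected signals of roughly one, one half and one quarter relative to the first tube. Trouble arises in these assays when Tween-20 is added as a lysis control, because it can lift the signal and cause real vesicles to be dismissed as background.

Your trainees are comparing untreated portions of one stock in one buffer, and they are making no claim about intactness. Untreated samples serve that purpose well. Have them run replicates, subtract the blank and divide each mean by the full-strength mean.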